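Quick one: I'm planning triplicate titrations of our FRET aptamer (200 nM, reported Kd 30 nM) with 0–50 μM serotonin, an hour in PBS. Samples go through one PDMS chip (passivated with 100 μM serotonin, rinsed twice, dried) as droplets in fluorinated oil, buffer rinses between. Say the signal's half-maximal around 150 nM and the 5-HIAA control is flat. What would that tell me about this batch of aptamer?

The comparison is between a midpoint in total added serotonin and a reported Kd, which refers to free serotonin. These differ because 200 nM aptamer binds a substantial share of the ligand. At half saturation, 100 nM serotonin is bound, so one-to-one binding with a Kd of 30 nM predicts a midpoint of 130 nM. A midpoint of 150 nM corresponds to a Kd of about 50 nM, provided the signal tracks occupancy and the aptamer is fully active.

The chip is another difference. Adsorption could remove serotonin or aptamer, while serotonin left from passivation or an earlier sample could add ligand. Neither error would necessarily cancel in triplicates on one chip or appear as a response to 5-HIAA. However, hiding even a Kd of 150 nM would require about 100 nM extra serotonin, sustained throughout a run. Serotonin is cationic and hydrophilic in PBS, so it partitions poorly into PDMS and fluorinated oil, and DNA also has little affinity for either. Wall contact is largely confined to the inlet path, which is rinsed and then flushed by the sample itself. Any residue should therefore mainly affect the first droplets. Running concentrations upwards and confirming that a closing blank matches the opening one would expose appreciable carryover.

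The remaining assumption is the active concentration, since the midpoint equals Kd plus half the concentration of functional sites. If only 150 nM were active, the Kd would be about 75 nM. This limits the precision, but a modest inactive fraction would not alter the overall reading.

The result would indicate a working batch that binds serotonin, shows no response to 5-HIAA over the tested range, and has an affinity consistent with the reported value. It would not indicate a fivefold loss of affinity. The curve should be fitted with the quadratic binding equation and the Kd reported as roughly 50 nM, with 20–30 nM aptamer used if a tighter estimate is needed.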